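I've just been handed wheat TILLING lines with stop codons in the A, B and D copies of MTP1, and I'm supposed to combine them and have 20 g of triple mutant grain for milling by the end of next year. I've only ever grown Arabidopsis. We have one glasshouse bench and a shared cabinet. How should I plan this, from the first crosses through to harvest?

I'd cross A with B, cross that F1 with D, then self twice and select triples. That's five generations, or about 15 months with extended days, so sow now. Plan to grow the triples on very little zinc, because in ordinary compost it builds up in their flowers and can leave them completely male and female sterile. First confirm that the lines are a spring type such as Cadenza, since winter wheat adds six to eight weeks of cold per generation.

For the rest, use one-litre pots of loam-based compost with slow-release fertiliser, at about 22 °C by day and 17 °C at night, under 22 hours of bright light. If the cabinet's settings are fixed, put LEDs over the bench.

- In generation one, genotype the parents with genome-specific KASP markers and cross homozygous A and B plants, using four or five ears.
- In generation two, cross the F1 with homozygous D, aiming for 30 seeds.
- In generation three, select and self the quarter that carry all three mutations.
- In generation four, genotype about 200 seedlings in cell trays. Triples may be far rarer than one in 64, so self plants fixed for two mutations and heterozygous for the third, which stay fertile. Keep wild-type siblings as controls, because TILLING lines carry thousands of background mutations.
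- In generation five, screen at least 30 seedlings per triple needed. You need about 500 grains, so aim for ten triples, plus wild types, in two-litre pots with 16-hour days.

Wash all compost from the roots of triple and control seedlings, and transplant into equal volumes of sand and perlite. Feed three times weekly until maturity with a complete nutrient solution containing only 0.005 µM ZnSO₄. Backgrounds may differ, so try this on any generation-four triples, whose grain could also count towards the 20 g. Expect low grain zinc, and check now that this suits the milling work.

Crossing is the skill to learn, so practise on spare ears. Remove all three anthers per floret while they're green, bag the ear, and pollinate two to four days later when the stigmas are feathery. Sow parents weekly for three weeks so flowering overlaps.

To save time between generations, harvest about three weeks after flowering, dry for five days at 30 to 35 °C, and chill the imbibed seed for three days. Let the milling crop ripen fully.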